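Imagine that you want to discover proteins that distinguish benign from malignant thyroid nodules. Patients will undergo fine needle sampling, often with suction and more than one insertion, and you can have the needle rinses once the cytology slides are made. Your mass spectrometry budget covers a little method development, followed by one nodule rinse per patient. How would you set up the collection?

Most of you would take the earliest rinse, expecting the least blood. Here is why you should test that instinct. In healthy level Va neck nodes, sampled by capillary action and read by Olink, the second pass's first flush is richer and more consistent between people. Simple blood contamination is insufficient to explain it.

Does that carry over to your project? We don't know. You have changed the organ, the suction and the instrument, and abundant blood proteins can mask scarce ones in a mass spectrometer.

So begin with three or four consenting patients. Make two passes into one nodule with fresh needles, and keep the first 1 mL PBS flush from each separately, writing down its color. Fill a matching needle completely with the patient's finger-prick blood and flush that too. Spin out the cells, prepare all three fluids identically, and measure a few proteins of the kind you hope to find.

If pass one equals or betters pass two and exceeds blood in every patient, use it, and add no research puncture unless you need cells. If pass two beats both other tubes, build your discovery cohort on pass two.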